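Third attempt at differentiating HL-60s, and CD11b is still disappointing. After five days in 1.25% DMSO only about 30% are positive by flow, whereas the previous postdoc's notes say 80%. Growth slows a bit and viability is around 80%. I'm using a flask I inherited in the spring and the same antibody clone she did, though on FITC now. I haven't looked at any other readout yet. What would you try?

I would thaw an early-passage vial or buy fresh stock. HL-60s lose their ability to differentiate after months in culture or repeated overgrowth, and your modest growth slowdown fits that.

1. The inherited culture is the main suspect. Keep the new cells between 0.1 and 0.8 million/mL, replace them every six to eight weeks, and test for mycoplasma.
2. FITC may be undercounting positives, because it is dim and overlaps cellular autofluorescence. Suspect this if the whole peak shifts but straddles your gate. Try the same clone on PE or APC, titrated, with Fc block and a viability dye.
3. The induction conditions may differ from hers. Seed log-phase cells at 0.2 million/mL in medium premixed with fresh DMSO, refresh on day 3, and check her serum type and percentage.

Run old and new cells side by side with untreated controls, staining with both conjugates on days 5 and 7. Make a Giemsa-stained cytospin too, as it is the quickest independent check. Indented or segmented nuclei with weak FITC indicate a detection problem, whereas large round nuclei mean the cells have not matured.

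If fresh cells also respond poorly, try another serum lot, then add 1 µM all-trans retinoic acid alongside the DMSO. Once a stock works, freeze plenty of vials straight away.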